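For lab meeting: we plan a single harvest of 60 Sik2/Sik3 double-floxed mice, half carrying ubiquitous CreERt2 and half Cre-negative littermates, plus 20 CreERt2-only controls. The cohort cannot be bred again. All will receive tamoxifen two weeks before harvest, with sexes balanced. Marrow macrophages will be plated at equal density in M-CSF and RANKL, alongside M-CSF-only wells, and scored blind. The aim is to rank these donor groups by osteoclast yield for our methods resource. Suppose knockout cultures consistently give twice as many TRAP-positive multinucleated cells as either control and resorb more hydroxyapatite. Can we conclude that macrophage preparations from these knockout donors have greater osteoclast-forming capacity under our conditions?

I have 30 knockouts, 30 littermates and 20 Cre-only donors, with the mouse as the unit. If I assume a donor-to-donor coefficient of variation of 40%, the standard error of a log ratio between groups is about 0.11. A doubling is 0.69 on that scale, or roughly six standard errors, so chance is a poor explanation even if my guess is somewhat low.

Could tamoxifen or Cre produce it? Their effects on marrow might well last two weeks, but every mouse receives tamoxifen, and the knockouts exceed both the Cre-only and floxed controls. Balanced sexes, one harvest and blind scoring leave little room for a twofold handling bias. Counts could rise if poorer fusion produced more, smaller cells, but the greater resorption supports a functional gain, and the M-CSF-only wells will reveal any differentiation without added RANKL.

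Ubiquitous deletion needs more thought. SIK2 and SIK3 restrain PTH-responsive genes, including RANKL, in osteoblast-lineage cells, and marrow monocytes turn over in days. Two weeks is ample for an altered niche to enrich or prime osteoclast precursors. Equal plating would not equalize the responsive fraction, and just one extra division during several days of culture could double the yield. These effects are large enough to account for the entire result without any direct role for the kinases in osteoclast differentiation.

But the claim is about what preparations from these donors yield. Enrichment, priming and faster growth would each be a reason why those preparations make more osteoclasts, and someone following our protocol would get the same ranking whichever applied. Separating them would matter for a claim of cell autonomy, which the resource does not make, so even an irreplaceable cohort needs no extra arms.

I see little risk of a misleading ranking and would harvest as planned. Given those results, we can conclude that macrophage preparations from the knockout donors have greater osteoclast-forming capacity under our conditions.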